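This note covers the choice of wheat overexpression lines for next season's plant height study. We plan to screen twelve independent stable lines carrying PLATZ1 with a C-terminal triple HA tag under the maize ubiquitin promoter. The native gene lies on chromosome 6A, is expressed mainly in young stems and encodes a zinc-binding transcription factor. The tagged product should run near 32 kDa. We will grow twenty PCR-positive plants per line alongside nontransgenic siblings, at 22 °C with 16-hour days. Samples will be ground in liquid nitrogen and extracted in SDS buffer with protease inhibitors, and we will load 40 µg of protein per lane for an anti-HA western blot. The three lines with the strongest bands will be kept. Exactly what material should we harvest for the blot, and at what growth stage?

The easy choice is seedling leaf, since the ubiquitin promoter is active almost everywhere. But we are choosing lines to study height, so we need to ask whether the three strongest in leaf would also be the strongest in growing stem.

Could the native gene confuse the ranking? No, because anti-HA won't see its product. Could the promoter fail in stems? That is unlikely, as it works well in young, dividing tissue. Poor recovery of a nuclear protein shouldn't trouble us with SDS extraction, and the nontransgenic siblings will expose any cross-reacting band near 32 kDa.

What we can't dismiss is that the promoter only drives transcription, while the band also reflects translation and turnover. Transcription factors are often stabilized or degraded according to their partners and tissue, and nothing here shows that tagged PLATZ1 accumulates alike in leaf and stem. Insertion sites could add tissue differences of their own. We could therefore get a clean leaf blot and still discard our best lines. Sampling stem avoids that assumption for a few weeks' wait, and with twenty plants per line we can spare some.

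Timing matters too. Mature stem has finished the growth we care about, and if the transgene shifts development, harvesting on one date could compare different stages.

So let's harvest young, elongating stem from the main shoot as each plant reaches the first to second node stage, Zadoks 31 to 32. We strip off the leaf sheaths, take the basal centimeter of the same elongating internode, excluding the node and young spike, and freeze it immediately. Three pools of three plants per line, with siblings sampled identically, will give us a replicated ranking. Any height measurements should come from uncut plants.

I expect clear differences among lines, and I'm fairly confident this is the most relevant ranking, although leaf might have agreed. Our one precaution is to match zygosity across pools, since PCR-positive plants may still be segregating.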